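It is easy to assume that removing human cells from a positive blood culture must improve nanopore sequencing of its microbes. In fact the DNA is already mostly microbial, and the added procedure can yield extracts that quickly disable the pores, probably through carried-over contaminants.

Cat faecal DNA can likewise leave a purification kit still carrying PCR inhibitors, so that parasites go undetected. Washing the faeces in chloroform and methanol first reduces the inhibition. In both cases, nominally purified material spoils its own measurement.

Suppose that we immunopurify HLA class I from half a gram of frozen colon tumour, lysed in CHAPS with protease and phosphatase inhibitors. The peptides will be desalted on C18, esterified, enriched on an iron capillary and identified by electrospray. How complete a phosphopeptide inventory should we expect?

This plan also trusts a purification to remove everything that could hinder the readout. Detergents and polymers can pass through C18 and probably suppress ionisation, just as faecal inhibitors suppress amplification. C18 can lose hydrophilic peptides too, so expect the tumour to look poorer in phosphopeptides than it is. Unlike the blood culture step, cleanup here is worth keeping in another form. Use hydrophilic interaction chromatography (HILIC), bearing in mind that the supporting evidence is slight.

1. Lyse with 100 U/mL Benzonase and 2 mM MgCl₂ so that DNA does not clog the capillary. Remember that EDTA sequesters magnesium.
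2. Load onto 10 µL of polyhydroxyethyl aspartamide resin in 90% acetonitrile with 20 mM ammonium formate, pH 3, and wash with that solvent.
3. Elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid, and dry thoroughly.
4. In a fume hood, esterify in anhydrous 3 M methanolic HCl for only 15 minutes, dry, and repeat.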